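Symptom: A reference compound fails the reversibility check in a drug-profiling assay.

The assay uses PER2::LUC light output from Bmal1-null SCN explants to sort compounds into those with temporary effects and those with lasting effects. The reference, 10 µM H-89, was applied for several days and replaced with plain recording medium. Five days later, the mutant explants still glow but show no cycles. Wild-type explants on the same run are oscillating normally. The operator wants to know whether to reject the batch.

Traces like these arise when a network that depends on intercellular coupling for its rhythm has had only one washout after prolonged cAMP pathway inhibition. Following H-89 or MDL-12,330A, wild-type explants resume immediately, while most Bmal1-null explants need another medium change. Residual drug may be enough to silence them, or they may need a further stimulus from fresh medium. The cause is unknown. Neither the compound's reversibility nor the healthy wild-type traces justify rejecting the batch yet.

Keep the explants and postpone any viability challenge. Check that the first drug-free recording lasted three to seven days and spanned several of each explant's longest baseline cycles.

**Now wash out a second time.** Lift each membrane insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal the dish and record at 36 °C for at least a further week. Do the same for wild-type and vehicle dishes.

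Remove baseline drift and search for recurring peaks. One peak following the transfer does not qualify, and neither does brightness. Compare peak spacing with the same explant's pretreatment record. Mutant intervals average around 18 hours and vary by several hours, so a filter requiring a steady 24-hour period will reject real recovery. Report the fraction rhythmic after each washout, and only then consider persistent suppression or poor viability.

For future runs, collect about a week of baseline and schedule both washouts in advance. Include mutants transferred into fresh drug at each change to test the effect of handling. Extra rinses on the first day are an untested substitute.

Support for this fix is thin, and the timings are suggestions. Establish recovery separately for other compounds. Mutants resume immediately after tetrodotoxin and within a day or two after bicuculline, whereas neither genotype recovers fully after pertussis toxin.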